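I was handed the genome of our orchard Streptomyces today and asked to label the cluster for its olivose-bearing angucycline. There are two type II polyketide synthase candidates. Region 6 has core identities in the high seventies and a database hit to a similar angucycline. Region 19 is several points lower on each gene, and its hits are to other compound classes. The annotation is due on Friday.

Those scores mostly tell me about ancestry, so region 19 could be the producer despite losing every comparison. I'll run tblastn across the genome with characterized olivose enzymes and look for a complete set beside a glycosyltransferase. If that sits in 19 with an intact minimal synthase, my hypothesis is that 19 makes everything. I would have no reason to reserve the backbone for 6. Other groups have had mixed results with this logic, so the label stays provisional until I check it with a ketosynthase knockout and complementation.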